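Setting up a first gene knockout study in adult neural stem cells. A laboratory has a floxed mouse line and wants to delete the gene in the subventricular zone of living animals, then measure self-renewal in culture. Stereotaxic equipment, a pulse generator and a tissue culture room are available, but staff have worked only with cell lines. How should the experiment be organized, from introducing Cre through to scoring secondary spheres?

I'd cross the floxed line to GFAP-CreERT2, induce with tamoxifen, sort the recombined cells, and grow them as neurospheres. Electroporating Cre from the ventricle would save breeding, but in adults it mostly reaches the ependymal layer and appears to miss sphere-forming cells, even with a GFAP or Nestin promoter. Cross in a reporter such as Rosa26-tdTomato for sorting. Compare floxed and wild-type littermates, both with Cre and tamoxifen to control for toxicity, starting with about six mice each.

Once animal approval and training are in place, practice wild-type cultures, then pilot the labeling in about three mice, checking that you get full-sized fluorescent spheres that survive passaging. Give tamoxifen in corn oil, typically 75 to 100 mg/kg daily for five days. Astrocytes elsewhere will also recombine. Nestin-CreERT2 is an alternative driver. If breeding is impractical, pilot adenoviral Cre the same way, injecting under anesthesia and analgesia, roughly level with bregma, 0.8 to 1 mm lateral and 2 to 2.5 mm deep, after practicing with dye. You can also transfect Cre into cultured sphere cells if deletion in vitro would answer your question.

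One to two weeks after induction, dissect the lateral wall thinly, dissociate with papain, and sort live reporter-positive cells, keeping mice separate. Grow them in uncoated dishes in serum-free DMEM/F12 with B27, 20 ng/ml EGF and 10 to 20 ng/ml FGF2. Triturate gently, as these cells are far more fragile than cell lines. If sorting kills too many, culture first and sort at passage.

Count primary spheres at seven to ten days, dissociate them, and save some cells to confirm deletion by PCR and protein loss, since the reporter doesn't guarantee it. Replate at one viable cell per well across several 96-well plates per mouse. About one cell per microliter in larger wells is easier, but leave those plates unmoved, because spheres merge.

Seven to ten days later, score spheres over 50 µm blind to genotype, recording small clusters separately. Report secondary spheres as a percentage of cells plated, along with their diameters, using the mouse as the replicate. Transit-amplifying cells also make spheres, so confirm any self-renewal defect over further passages.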